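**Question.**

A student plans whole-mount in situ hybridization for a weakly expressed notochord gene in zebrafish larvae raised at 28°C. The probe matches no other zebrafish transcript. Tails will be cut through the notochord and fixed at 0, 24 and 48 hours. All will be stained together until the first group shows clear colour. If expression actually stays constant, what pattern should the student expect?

**Model answer.** Cross-reaction with a related gene is the usual concern, but this probe has no second match.

More important is that an externally applied reagent must enter specimens that are open at one time and closed at the others. Wherever entry is restricted, a target reads low, however much reagent is supplied. A chemical aimed at the inner face of a membrane transporter, for instance, can seem to inhibit it only partly until enough detergent lets the chemical into the cell.

Here the obstacle is the covering of the notochord, breached by the blade and then closed by wound epithelium. The open tails will probably colour first and stop the reaction for everyone. I would expect signal at time zero and little afterwards, falsely suggesting a brief response to injury. This happens in Xenopus tadpoles, although it needs checking in fish.

The student should let the healed tails set the conditions. Begin from what recovers the signal in one- and two-day Xenopus stumps: proteinase K for 15 minutes, washes of 10 minutes each in PBS with 0.2% Tween, and roughly 24 hours of BM Purple with levamisole. Pilot the enzyme concentration so that the small larvae survive digestion intact, include sense controls, and confirm any apparent decline by hybridizing on sections.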